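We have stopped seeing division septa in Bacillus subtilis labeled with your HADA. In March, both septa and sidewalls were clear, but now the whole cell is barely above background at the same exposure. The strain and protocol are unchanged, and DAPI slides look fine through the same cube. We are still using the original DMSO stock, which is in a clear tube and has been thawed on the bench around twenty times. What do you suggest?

The HADA stock has most likely degraded, so I would replace it. Its coumarin fluorophore is light sensitive, and twenty bench thaws in a clear tube add up to considerable exposure, while DMSO also absorbs water each time it is opened. Losing both septal and sidewall signal fits this, and your good DAPI images make a lamp or filter fault unlikely.

Dissolve fresh powder in anhydrous DMSO at 50 to 100 mM and divide it into single-use aliquots in amber or foil-wrapped tubes. Store them with desiccant at −20 °C or below.

To confirm the cause, split one exponential culture and label it with the old and new stocks side by side, including an unlabeled control. Use your March conditions, or 0.5 mM for 5 to 10 minutes for septa and about 30 minutes for strong sidewalls, keeping DMSO at or below 1%. Image all three at the same exposure. If only the new stock works, discard the old one, since using more of it will not give reproducible labeling.

If both are dim, check the pH of your wash buffer and pad. HADA loses brightness in acidic conditions, so remount in fresh PBS at pH 7.4 and see whether the signal returns. Next, check that the cells are growing well at labeling, around OD600 0.2 to 0.5, and are not sitting warm after washing, when wall turnover removes the label. Wash cold and image promptly, or fix in ice-cold 70% ethanol for 10 to 15 minutes if there will be a delay.

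HADA also bleaches quickly, so find and focus on cells in phase contrast and save the fluorescence for the exposure itself.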